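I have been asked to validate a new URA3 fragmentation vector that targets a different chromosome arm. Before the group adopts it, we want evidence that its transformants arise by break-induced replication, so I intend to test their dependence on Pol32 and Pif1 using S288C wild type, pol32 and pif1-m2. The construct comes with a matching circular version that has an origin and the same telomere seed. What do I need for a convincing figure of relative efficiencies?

The matching circle still carries the seed, and one of my strains is pif1-m2. In S288C, a circle like that can give no pif1-m2 transformants despite needing no repair. That is known for one vector, so ours may differ, but I won't build the validation on it. No control colonies would mean no efficiency, and too few could hide the very Pif1 requirement I'm looking for.

Why would an intact plasmid fail? The seed is the likely explanation, since Pif1 acts at telomeres. However, pRS416, which does transform the mutant, differs in more than lacking a seed, so another feature could be responsible. My choice doesn't depend on the answer, because I just need a control that transforms these strains.

I'll give parallel aliquots of each strain 100 ng of linearized new vector or 100 ng of pRS416, then divide the vector's Ura+ count by that of pRS416. Wild type and pol32 get identical treatment, since mixing controls shifts the ratios and could manufacture a requirement. The figure will show both mutants relative to a wild type newly measured with pRS416.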